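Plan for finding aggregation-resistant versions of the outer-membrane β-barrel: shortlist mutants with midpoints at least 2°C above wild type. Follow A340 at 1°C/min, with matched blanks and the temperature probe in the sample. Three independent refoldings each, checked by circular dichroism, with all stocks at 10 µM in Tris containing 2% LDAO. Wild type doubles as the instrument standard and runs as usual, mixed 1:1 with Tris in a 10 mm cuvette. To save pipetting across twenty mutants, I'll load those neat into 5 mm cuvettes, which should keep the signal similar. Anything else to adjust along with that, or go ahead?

A340 records light lost to scattering as aggregates form. Its midpoint marks when a particular solution turns cloudy at a particular heating rate. To credit a 2°C shift to a mutation, the mutant and wild type must be aggregating under the same conditions.

Are they? The stocks match, but after mixing 1:1 with Tris, wild type is at 5 µM protein in 1% LDAO. The neat mutants are at 10 µM in 2% LDAO. Halving the path length preserves the amount of protein in the beam, which would compensate for a simple absorber. It cannot compensate for a change in the temperature at which aggregates appear.

Could the unchanged ratio of detergent to protein rescue the comparison? Both solutions are far above the critical micelle concentration, so dilution should not strip the barrel of detergent, and the number of micelles per protein is similar. Yet the absolute concentrations still differ twofold. More protein can speed association, while more detergent can alter barrel stability or keep unfolded chains soluble longer. Nothing shows that these effects cancel to within 2°C. Any net offset would affect the whole mutant panel, promoting ordinary variants or hiding improved ones.

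The existing controls would not expose it. Matched blanks remove background scattering, and circular dichroism supports proper folding at the start. The immersed probe largely deals with the different thermal lag of the two cuvettes. Three refoldings establish reproducibility, but would reproduce a concentration offset too. Wild type would meanwhile give its familiar value and make the run look sound.

Running an additional wild type neat in a 5 mm cuvette would remove the mismatch, and costs much less pipetting than diluting twenty mutants in triplicate. The shortlist would then describe resistance at 10 µM in 2% LDAO, which is a legitimate screening condition.

So load the mutants neat, but add neat wild type from each of its three refoldings in the 5 mm cuvettes, and measure the 2°C cutoff from that. Keep the diluted run solely as the instrument standard.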